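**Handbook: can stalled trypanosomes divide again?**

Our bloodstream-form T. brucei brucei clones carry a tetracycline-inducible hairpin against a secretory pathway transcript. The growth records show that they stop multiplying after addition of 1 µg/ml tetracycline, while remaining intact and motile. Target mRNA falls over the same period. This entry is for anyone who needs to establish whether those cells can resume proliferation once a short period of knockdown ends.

The first two steps matter most. Simply washing out our routine dose could leave enough drug to maintain RNAi, making you underestimate recovery.

1. **Switch to doxycycline, with 300 pg/ml as your starting point.** Although it is more stable and binds the repressor more tightly, at this level it can be removed well enough for regrowth. Tetracycline requires around 2 ng/ml and is said to be less consistent.
2. **Find your clone's minimum.** Using tetracycline-free serum, set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside the routine induction. Adopt the lowest dose that reproduces the fully induced growth curve every time. Include the lower doses even if 0.3 works, because it might still be excessive.
3. **Pulse and wash.** Induce at about 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml of medium, and resuspend without inducer. Retain the selection drugs to maintain the constructs.
4. **Track counts and target mRNA for three days or longer.** A lag of about a day is compatible with recovery, and the transcript may take over two days to normalise.
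5. **Plate tenfold dilutions immediately after washing.** Include washed, uninduced cells to account for handling losses. Cloning efficiency is −ln(fraction of empty wells) divided by cells plated per well. Compare the two efficiencies, since a few percent of the cells can repopulate a flask.
6. **Challenge the regrown culture with 1 µg/ml tetracycline.** It should arrest as the original did. Continued growth suggests that cells have escaped RNAi.

These doses and times rest on a single VSG RNAi line given a 12-hour pulse, so titrate each new clone and target. Doxycycline's consistency advantage has not been quantified, and washout failure at higher doses is a plausible but unproven risk. You can check it by washing a routinely induced flask in parallel.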